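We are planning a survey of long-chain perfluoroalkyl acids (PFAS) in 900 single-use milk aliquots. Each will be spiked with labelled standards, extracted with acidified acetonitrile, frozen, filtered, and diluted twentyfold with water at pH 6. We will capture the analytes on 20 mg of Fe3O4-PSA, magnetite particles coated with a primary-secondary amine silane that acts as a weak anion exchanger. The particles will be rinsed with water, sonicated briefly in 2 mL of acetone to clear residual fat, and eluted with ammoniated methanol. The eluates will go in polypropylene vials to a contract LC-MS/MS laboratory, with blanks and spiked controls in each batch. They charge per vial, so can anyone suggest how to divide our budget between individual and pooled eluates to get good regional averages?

Pooling saves money only if the eluates contain the analytes, so the allocation depends first on recovery.

Twenty milligrams of particles carries perhaps 10 to 20 micromoles of amine, against picomoles of PFAS, so the analytes cannot saturate it. Acid carried over from extraction could compete for sites, but it also keeps the amines charged, and twentyfold dilution leaves only about 5% acetonitrile, which favours hydrophobic retention of long chains. Capture is plausible. Polypropylene is appropriate, and wall losses from methanol should be small.

The acetone step is harder to defend. Organic washes work on conventional weak anion exchangers because the amine stays charged. Here the water rinse removes free acid, and acetone then abolishes hydrophobic retention while dissolving the analytes well. Acetone also condenses with primary amines to form less basic imines, and 2 mL is about 27 millimoles, over a thousandfold excess. The secondary amines may keep some hold, and brief contact may limit the reaction, but sonication speeds desorption. There is thus a substantial risk that the fat wash acts as an elution and sends the PFAS to waste.

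Labelled standards would correct the ratio after a moderate loss, but cannot restore signal. A 5 mL aliquot at 10 ng/L contains only 50 pg, and a 90% loss leaves 5 pg for the entire vial. Pooling would not rescue that, and batch controls at a contract laboratory might reveal it only after hundreds of irreplaceable aliquots were consumed.

The first purchase should therefore be about a dozen vials from expendable milk spiked at realistic levels. Triplicates should be processed with and without acetone, and the acetone washes analysed alongside the eluates and blanks. Labelled standards should be added after extraction in this trial, so that absolute recovery is visible. If acetone carries the analytes, that wash should be omitted, provided the resulting eluates are clean enough.

Once recovery is established, a reasonable allocation is 90 within-region pools of ten, with remaining funds spent on randomly chosen individual eluates. No survey aliquot should be extracted before then.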